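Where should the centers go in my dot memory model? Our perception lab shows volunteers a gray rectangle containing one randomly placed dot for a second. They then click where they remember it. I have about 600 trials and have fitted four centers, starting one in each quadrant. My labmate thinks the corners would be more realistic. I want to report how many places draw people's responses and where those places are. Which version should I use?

Both versions assume four, so neither measures the count. They can merge neighboring regions and shrink elongated ones to misplaced points. If you cannot collect more data, say that four was imposed and may be too low.

Otherwise, use serial reproduction, which lets weak shared biases build up:

1. Seed roughly 500 chains with uniformly random dots.
2. Display each for one second, wait one second, and take the response with the rectangle randomly shifted on screen.
3. Make that response the target for someone new to the chain. Run about 20 generations, and more if the distribution has not settled.
4. Estimate the density of final positions using a Gaussian kernel about 0.025 of image size wide.
5. Describe each region's location, strength and elongation. Retain peaks found in both halves of your chains and across nearby kernel widths.

You should anticipate uneven concentrations along edges as well as near vertices. Check that nearby errors share a direction above chance, because low noise alone can produce clusters. Give your viewing time and kernel width beside any count, as very brief exposures simplify the map and heavy smoothing merges peaks.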